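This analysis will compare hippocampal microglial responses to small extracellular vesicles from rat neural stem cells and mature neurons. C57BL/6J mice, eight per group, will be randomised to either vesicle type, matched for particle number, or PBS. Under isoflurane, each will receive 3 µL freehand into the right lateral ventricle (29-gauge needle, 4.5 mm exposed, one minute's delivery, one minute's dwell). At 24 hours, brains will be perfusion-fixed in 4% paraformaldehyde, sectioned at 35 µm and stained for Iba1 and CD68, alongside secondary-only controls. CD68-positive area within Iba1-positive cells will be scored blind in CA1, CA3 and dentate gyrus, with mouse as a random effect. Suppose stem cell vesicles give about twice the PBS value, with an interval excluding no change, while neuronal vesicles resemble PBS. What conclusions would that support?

Iba1 outlines microglia and other macrophages, while CD68 marks their lysosomal compartment. More CD68 within Iba1-positive cells therefore indicates lysosomal expansion, as accompanies uptake and phagocytosis, without showing whether the response is helpful or harmful.

Needle placement deserves thought, because the ventricle is usually entered roughly 2 to 2.5 mm below the skull, and a fully inserted 4.5 mm needle could overshoot. A dye trial will set the depth before delivery is described as intraventricular. However, all three randomised groups share the same placement error and needle injury. Missed injections would tend to add scatter and weaken a hippocampal effect, and are unlikely to double the signal in one group alone.

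The result would support the conclusion that stem cell vesicles roughly double hippocampal microglial CD68 area at 24 hours. Because equal numbers of rat neuronal vesicles resemble PBS, a general reaction to rat material is a poor explanation. We will report the response as dependent on vesicle source at this dose, provided the direct contrast between vesicle groups also excludes no difference.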